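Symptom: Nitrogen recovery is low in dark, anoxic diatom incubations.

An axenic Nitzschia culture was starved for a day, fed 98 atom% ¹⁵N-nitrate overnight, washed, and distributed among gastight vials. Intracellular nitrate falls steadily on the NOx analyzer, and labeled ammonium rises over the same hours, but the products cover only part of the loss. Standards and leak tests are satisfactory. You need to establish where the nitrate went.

A NOx analyzer responds to both nitrogen isotopes, while a ¹⁵N assay reports only the labeled portion of each product. The two balance only if the store is almost fully labeled. Old nitrate can outlast starvation and survives washing, so even nearly pure tracer may leave the store about half labeled. Half of the product then seems to vanish.

Remedy:

1. Take at least three samples of loaded, washed cells from the start of incubation. Frozen ones will serve. Release their nitrate with repeated freeze-thaw cycles, and subtract the contribution of adhering medium.

2. Assay part of each extract for total nitrate. Clear the rest of nitrite, reduce its nitrate to nitrite with cadmium, convert that to N₂ with sulfamic acid, and quantify ¹⁵N by isotope ratio mass spectrometry.

3. Compute f = ¹⁵N-nitrate / total nitrate separately for every batch.

4. Recompute each yield as gain in excess ¹⁵N / (f × stored nitrate lost), propagating the error in f. For N₂, the gain is excess ²⁹N₂ plus twice excess ³⁰N₂. This is the decisive step, since an f of 0.5 doubles every yield.

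5. Add the ammonium, nitrite, and gas yields. Investigate leakage or assimilation only if a deficit persists.

Verification: Products should accumulate as the store shrinks, and their corrected sum should not significantly exceed 100%. The formula requires constant f, so either exclude uptake of external nitrate or measure f at several times.

If no starting material survives, present yields based on the tracer's enrichment as lower bounds. Tabulate them over a plausible range of f, and treat unlabeled product as the first candidate for the deficit. Do not borrow a value, because the evidence on typical labeling is sparse. Longer starvation is no guarantee either, as some diatoms empty within a day and others need more than two. Freeze starting samples in your next run.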